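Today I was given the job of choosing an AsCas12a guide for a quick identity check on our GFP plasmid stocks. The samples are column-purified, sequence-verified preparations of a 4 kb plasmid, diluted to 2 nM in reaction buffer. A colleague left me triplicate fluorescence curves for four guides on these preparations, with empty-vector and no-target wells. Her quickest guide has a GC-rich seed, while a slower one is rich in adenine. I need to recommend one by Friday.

Is there any reason to distrust her ranking? There would be if the plasmid were buried in genomic DNA. The enzyme would then lose time at many sites with a PAM and a seed match, and the loss could differ severalfold between guides. I would lean toward a purine-rich, low-GC seed and compare speeds in that background.

But these are purified preparations of one small plasmid. Every molecule carries the target, and a few kilobases of backbone should offer hardly any decoys. Her curves were also collected on the very material we will test, so any effect of the backbone is already included. The adenine-rich seed earns no extra credit, and I see no need for a background DNA series.

I will subtract the no-target wells, find each curve's time to half plateau and check that the replicates agree. Then I will confirm that empty vector stays near baseline. If the GC-rich guide is still quickest and passes that check, I will recommend it and set the reading time from its curve.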